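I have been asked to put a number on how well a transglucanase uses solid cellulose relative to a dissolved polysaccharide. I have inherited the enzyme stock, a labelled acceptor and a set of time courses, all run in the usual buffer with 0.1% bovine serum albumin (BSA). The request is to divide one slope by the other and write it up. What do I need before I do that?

My cellulose slope could be far too low, probably because enzyme sticks to fibres and reaches few chains. About 3% BSA can lift that rate while barely changing the soluble one. That evidence comes from one enzyme, so I will test 0–10% on both donors.

I also need to measure retention. At each dose, I will leave enzyme on moist cellulose overnight without acceptor, elute for six hours, and divide the eluate's soluble-donor activity by that of a matched cellulose-free control. Rising recovery would support sticking. I will quote the ratio at the lowest dose that nearly maximises cellulose activity.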